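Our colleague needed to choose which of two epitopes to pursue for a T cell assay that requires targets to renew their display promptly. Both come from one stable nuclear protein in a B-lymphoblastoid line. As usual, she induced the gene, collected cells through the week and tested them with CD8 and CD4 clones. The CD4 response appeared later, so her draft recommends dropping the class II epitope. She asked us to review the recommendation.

The recommendation is premature, because induction can delay class II display by days while protein accumulates. She should measure renewal in cells that already present. Twenty minutes on ice in pH 3.1 citrate/phosphate (0.131 M citric acid, 0.066 M Na2HPO4) can remove recognition of both classes and leave cells able to recover. After neutralising and washing, she should reculture, fix serial samples and rank the epitopes by background-subtracted recognition relative to unstripped cells. These epitopes are untested, so she must first establish that the signal disappears and the cells survive.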